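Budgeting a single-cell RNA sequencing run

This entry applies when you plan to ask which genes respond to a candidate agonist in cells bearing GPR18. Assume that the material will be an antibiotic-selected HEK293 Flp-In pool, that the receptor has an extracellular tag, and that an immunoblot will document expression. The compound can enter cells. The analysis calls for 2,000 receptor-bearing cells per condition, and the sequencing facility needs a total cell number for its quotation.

Base the order on the fraction of cells that stain for receptor. In HEK293 Flp-In pools, GPR18 varies widely between cells and is undetectable in some, despite their antibiotic resistance. A blot hides this, so ordering 2,000 cells buys fewer than 2,000 informative ones.

1. Stain the pool and untransfected parental cells in parallel. The parental sample sets the threshold for calling a cell positive.

2. Permeabilise the cells used for this check. The compound can reach internal receptor, and GPR18 can lie mostly inside the cell. Stain a separate chilled, live aliquot if you are considering sorting, because that depends on surface signal.

3. Plot individual intensities from flow cytometry or imaging. In images, count nuclei so that unstained cells enter the denominator.

4. Interpret the plot before costing anything. A single tight positive peak means the ordinary order will do. A pool wholly near background needs better detection. A broad or partly negative pool needs the remaining steps.

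5. Divide 2,000 by the positive fraction, then add the facility's normal allowance for losses. This correction matters most. For example, if half the cells were positive, you would need 4,000 recovered cells per condition.

6. If the power calculation depends on receptor dose, try feeding it the observed distribution. Subtract background, floor the values at zero, resample, and scale to a mean of 1. Relative units are appropriate because a validated binding ligand for counting GPR18 is not established.

7. Pilot the treatment by co-staining receptor and a signalling readout. Analyse positives and negatives separately, so that cells lacking detectable receptor do not dilute a response.

8. If enrichment is needed, sort the brightest 10% after live surface staining. Surface GPR18 stays low even after sorting unless the construct has a signal peptide. How far sorting tightens expression, and how long that lasts, remain uncertain, so remeasure the mean and distribution near the run date.

9. Request the quotation using the positive fraction of the culture you will actually submit.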